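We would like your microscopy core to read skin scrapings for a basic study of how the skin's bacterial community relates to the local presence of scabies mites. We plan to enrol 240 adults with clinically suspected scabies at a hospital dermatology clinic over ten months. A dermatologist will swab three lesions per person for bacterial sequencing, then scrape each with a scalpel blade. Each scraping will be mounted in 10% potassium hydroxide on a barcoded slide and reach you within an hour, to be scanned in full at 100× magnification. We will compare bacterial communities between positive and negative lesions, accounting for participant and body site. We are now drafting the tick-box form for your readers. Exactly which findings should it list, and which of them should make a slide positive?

The form depends on what should count as evidence of mites at a lesion. Requiring an intact mite sounds closest to your question, but ordinary scabies often involves only ten to fifteen adult females on the whole body, and a blade can easily miss one. Eggs and faeces are deposited in the burrow, so they also locate infestation. Ignoring them would put affected lesions in your negative group.

These products can outlast the mite, however, so they show current or recent occupation. That is still relevant to the bacterial community, and separate boxes preserve the distinction.

Could the mount erase the evidence? Mites and eggshells should withstand an hour in 10% potassium hydroxide, and at roughly 0.3 to 0.4 mm for adult females and 0.1 to 0.2 mm for eggs, they are readily visible at 100×. Faecal pellets are smaller and may disperse in alkali, so their absence means little. They can also resemble debris, which argues for counting only characteristic clusters. Demodex could be mistaken for a positive by a hurried reader, but its elongated body distinguishes it.

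I would therefore list four scabies findings: Sarcoptes mites at any stage, including identifiable fragments; eggs; empty eggshells; and faecal pellets (scybala), meaning clusters of uniform, oval, brown bodies. Readers should tick all that apply, and any one should make the slide positive.

Add boxes for other mites such as Demodex, uncertain structures, no scabies findings, and inadequate or unreadable material. None of these makes a slide positive, and uncertain or inadequate slides should not be counted as negative.

I am confident in this definition, though I expect some truly infested lesions to yield nothing, so negative should mean “not detected”. My one precaution is to have a second reader confirm uncertain slides and those positive on pellets alone, on the same day, before the mount deteriorates.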